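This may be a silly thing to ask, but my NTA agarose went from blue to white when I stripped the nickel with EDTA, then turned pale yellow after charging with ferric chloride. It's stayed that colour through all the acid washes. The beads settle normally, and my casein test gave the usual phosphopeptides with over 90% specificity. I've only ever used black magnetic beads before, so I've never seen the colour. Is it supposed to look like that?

Yes, that's just how it should look. Nickel makes NTA agarose blue, the stripped resin is white, and bound iron(III) turns it pale yellow. The colour survives the acid washes because the iron stays chelated to the NTA. Your magnetic beads were black because their iron oxide core hid any colour from the bound metal.

The casein result is the best evidence you could have. Getting the usual phosphopeptides at over 90% specificity shows that the resin is charged and selective, so go ahead and use it for your samples.

Since agarose is new to you, a few handling points will help:

1. Store it at 4 °C in dilute acid, such as 0.1% acetic acid, and don't freeze it or let it dry out.
2. Resuspend the slurry just before each aliquot and use a wide-bore or cut tip, so that every sample gets the same amount.
3. Pellet it gently, at about 1,000 × g for a minute, and remove liquid with a gel-loading tip. You can also wash and elute it over a frit or C8 plug, which keeps beads out of the eluate.
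4. Keep EDTA, citrate and phosphate out of your samples, because they strip the iron or compete for it. Desalting beforehand takes care of this.

It's handy to photograph this batch against white paper, so that you have a reference for the next time you charge some.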